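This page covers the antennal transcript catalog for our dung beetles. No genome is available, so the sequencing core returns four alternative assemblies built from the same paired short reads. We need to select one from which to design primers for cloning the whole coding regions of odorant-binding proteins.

The natural first move is to take the highest RSEM-EVAL score, but its size penalty lets bloated, misassembled catalogs win on completeness.

1. Run TransRate alongside it on the same reads. TransRate favors correctness while excusing fragments, so either score alone largely fixes the outcome.
2. Check whether your rankings agree or flip, because findings differ among laboratories.
3. Measure proteins covered nearly whole by one contig, and duplicated BUSCOs, to separate recovery from redundancy.
4. Among candidates with good full-length recovery, weight TransRate more, because false transcripts waste cloning effort.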